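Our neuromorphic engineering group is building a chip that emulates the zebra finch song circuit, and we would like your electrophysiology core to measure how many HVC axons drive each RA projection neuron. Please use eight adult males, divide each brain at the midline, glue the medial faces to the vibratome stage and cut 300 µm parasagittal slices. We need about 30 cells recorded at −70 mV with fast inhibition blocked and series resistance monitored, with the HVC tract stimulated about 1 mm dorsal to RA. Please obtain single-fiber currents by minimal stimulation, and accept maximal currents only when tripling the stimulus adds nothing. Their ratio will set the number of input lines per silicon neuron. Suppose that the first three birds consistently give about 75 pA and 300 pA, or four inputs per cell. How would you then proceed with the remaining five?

Four inputs per cell strikes me as low. HVC sends a few tens of thousands of axons to something like ten thousand RA projection neurons on each side. Four inputs each would mean that an average axon contacts only one or two of those neurons, which is hard to square with axons that branch within RA.

I doubt that the recording explains it. A 300 pA current through 15 megohms of series resistance produces under 5 mV of error against a driving force of about 70 mV. Inhibition is blocked, so shunting is unlikely. Minimal stimulation could recruit two fibers together or overlook weak ones, but even a true unitary current of 40 pA would raise the count only to seven or eight.

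The slice geometry could cost much more. My slice is 300 µm thick, and the electrode is 1 mm from RA. An axon starting at mid-depth leaves the slice over that distance if it runs just nine degrees out of plane. For axons near the surface, where I patch, three to six degrees can be enough. Gluing down the medial face aligns the blade with the midline, with no guarantee that it follows the tract, so I could be severing most of the inputs.

Tripling the stimulus would not reveal this, because a plateau shows only that I have recruited the reachable axons still connected to the cell. Agreement among three birds does not help either, since identical cuts should produce similar losses. I am confident that four should be treated as a lower bound, though I cannot yet say how far below the truth it lies.

I would therefore use the remaining five birds for a paired comparison, cutting one hemisphere as before and tilting the other to follow the HVC tract, with sides alternated and recording criteria unchanged. I would also label the tract with dye in the recorded slices to check its continuity into RA. If maximal currents rise while single-fiber currents stay near 75 pA, the original cut was losing inputs. If both cuts give four with a visibly continuous tract, a small number becomes more credible. Meanwhile, I would ask you not to fix the chip at four lines.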